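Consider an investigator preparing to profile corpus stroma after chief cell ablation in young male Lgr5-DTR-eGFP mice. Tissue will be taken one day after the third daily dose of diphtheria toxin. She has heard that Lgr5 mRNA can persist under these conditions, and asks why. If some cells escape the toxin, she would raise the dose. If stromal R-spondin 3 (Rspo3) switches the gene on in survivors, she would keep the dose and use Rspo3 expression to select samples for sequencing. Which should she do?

The source of the signal is known: the remaining gland and isthmus cells express Lgr5. Why the overall level holds up is unresolved. Increased Rspo3 might induce Lgr5 in survivors, though this has not been demonstrated. The toxin might instead spare weakly expressing cells, which would then form a larger share of the sample.

Neither proposal is therefore justified. A higher dose would be aimed at an unproven cause, when the standard dose already removes chief cells. Rspo3 mRNA, like Ki67 staining, is a supporting sign of injury and is not specific to ablation. Selecting on it would also mean choosing samples by the very response under study. Staining for gastric intrinsic factor (GIF) measures chief cell loss under either explanation.

1. Administer toxin at 50 µg/kg intraperitoneally for three days running, alongside PBS controls.
2. Dissect 24 hours after dose three, ahead of the GIF recovery that begins by day three.
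3. Before dissociating the stroma, remove a matched longitudinal strip from each greater curvature. Fix it overnight in 4% paraformaldehyde and process it into paraffin. Set aside unfixed corpus for RNA.
4. Retrieve antigen and apply anti-GIF overnight, titrating from 1:400.
5. Score vertically oriented glands on coded slides. Fractional depletion for an animal is 1 − (GIF+ cells per gland ÷ control mean).
6. Verify the physical absence of the cells by H&E.

Laboratories do not all observe persistent Lgr5, so she should compare qPCR with both stains in a minimum of three stomachs per group, using it as corroboration only if it drops with the cell count. Retained chief cells call for a review of genotype, toxin, dosing and timing.

She should keep the standard dose, select samples by GIF loss, and describe her profiles as responses to chief cell depletion.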